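A marker is known to be exclusive only among the cells in which someone has looked for it. O4, for instance, identifies the myelin-forming lineage in the brain. Yet rat fat stromal cells given the single factor Sox10 display it without fully converting, so O4 counts exaggerate the success of reprogramming. An unfamiliar cell state has slipped into the count.

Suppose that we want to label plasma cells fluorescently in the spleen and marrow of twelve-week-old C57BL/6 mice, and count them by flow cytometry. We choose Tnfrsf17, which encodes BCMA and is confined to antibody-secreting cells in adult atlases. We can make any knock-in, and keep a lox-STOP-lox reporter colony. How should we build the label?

Here too, the evidence covers only some of the states that cells pass through, and any omitted state may add false members. Tnfrsf17 corresponds to O4, and the embryo to the half-converted culture. Cre would make matters worse, since every descendant of a briefly expressing cell would stay fluorescent and be counted as a plasma cell.

Tnfrsf17 is in fact transcribed in 4- to 8-cell embryos, which is probably why constitutive BCMA-Cre labels the whole animal. Before trusting any Cre driver, inspect transcriptomes stage by stage, from oocyte through early post-implantation development, because even a clean direct reporter in adults cannot reveal such a pulse. For this job, knock the fluorescent protein directly into the locus. Expect typically under 1% of cells to glow, and confirm that they are CD138+TACI+.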